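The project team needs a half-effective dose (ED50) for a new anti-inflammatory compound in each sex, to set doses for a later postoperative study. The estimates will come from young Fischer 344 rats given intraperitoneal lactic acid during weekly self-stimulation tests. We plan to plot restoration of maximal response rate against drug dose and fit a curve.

Select the acid concentration in each sex before collecting any dose-response data. An ED50 needs a deficit to reverse, and in this strain 1.8% lowers maximal rate in females but not males.

1. From stable baselines, test a few rats per sex with saline, 0.9% and then 1.8%, at 1 ml/kg on separate days. Labs get differing results, so this checks the pattern in ours.
2. Escalate gently only if the rate holds up. Males respond to 5.4% and perhaps less. Do not use it in females, where limited evidence points to depression lasting weeks.
3. Verify each rat's return to its original baseline before every test, because carryover would distort later points on the curve.
4. Include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, as it counters the drop in both sexes.
5. Keep one concentration if it depresses both sexes similarly, partially and reversibly. Otherwise, consider two that give matching drops. In that case a potency gap could reflect sex or stimulus strength, so fit separate curves and give the team each ED50 with its acid concentration.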